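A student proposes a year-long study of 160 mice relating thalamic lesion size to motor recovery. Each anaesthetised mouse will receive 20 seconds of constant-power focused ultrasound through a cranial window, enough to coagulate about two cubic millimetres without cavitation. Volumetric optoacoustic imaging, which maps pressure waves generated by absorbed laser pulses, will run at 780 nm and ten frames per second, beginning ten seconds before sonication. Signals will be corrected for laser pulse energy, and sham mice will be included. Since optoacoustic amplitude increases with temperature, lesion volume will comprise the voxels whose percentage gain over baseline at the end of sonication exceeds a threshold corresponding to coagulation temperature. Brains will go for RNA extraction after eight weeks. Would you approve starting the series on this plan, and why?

The brains will be homogenised, so the images will be the only record of lesion size, and approval depends on whether they can bear that weight. Laser fluctuations are already corrected. Cavitation is excluded, ten frames per second easily follows a 20-second exposure, and shams cover the effects of surgery.

The remaining question is whether percentage gain still reports temperature once tissue coagulates. Amplitude depends on thermoelastic conversion efficiency, optical absorption and the light reaching the voxel. During mild heating, the first rises predictably while the others stay roughly constant. This experiment deliberately leaves that range.

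Coagulated tissue generally scatters more light, which could reduce illumination within the lesion. Vessel collapse could also remove blood, the main absorber here at 780 nm. The signal might therefore rise and then flatten or fall while heating continues, leaving the most damaged voxels below threshold in the final frame. Conversely, heated blood can form methaemoglobin, which absorbs more strongly at this wavelength and could inflate the gain. I cannot tell from these facts which effect would dominate in the thalamus.

Could the threshold work anyway? It might if every voxel that crosses it stays above it, since the student only needs to classify tissue. But nobody has established that. Nor can we assume that errors would preserve the ranking of animals, because stronger coagulation could erase more of the signal and make a larger lesion look smaller. With identical exposures, true differences between mice may also be small enough for such distortion to swamp them. Shams would reveal none of this.

I am confident that coagulation undermines a simple temperature calibration, though less sure how badly it would distort the volumes. I would not approve the series yet. First sonicate about eight mice, spanning smaller and larger lesions, and compare their complete voxel time courses with registered histology a day or two later. Start the 160 only once a fixed rule, whether final gain or a change in the curve during heating, has been shown to recover the actual lesions.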